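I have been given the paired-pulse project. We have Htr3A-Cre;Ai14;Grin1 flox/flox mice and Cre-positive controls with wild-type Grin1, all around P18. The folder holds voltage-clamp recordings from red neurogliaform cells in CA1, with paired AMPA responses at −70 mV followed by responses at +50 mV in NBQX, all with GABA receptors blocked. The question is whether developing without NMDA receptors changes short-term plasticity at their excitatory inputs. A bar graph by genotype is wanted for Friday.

Two genotype bars could show only about half of the real effect, because many of the red mutant cells will still have working NMDA receptors. With this driver I should expect roughly a quarter to lack synaptic NMDA current, a quarter to have low ratios, and half to keep an NMDA/AMPA ratio above 1. Red fluorescence only tells me that the reporter recombined.

Fortunately, the traces I need are already here. For each cell I will divide the NMDA peak at +50 mV by the first AMPA peak at −70 mV, checking that the stimulus was unchanged. The bottom of our control range, probably near 1, will be my cutoff. Then I will plot paired-pulse ratio against NMDA/AMPA ratio and summarize mutant cells on either side separately. I will inspect absolute NMDA amplitudes too, since enlarged AMPA currents also pull the ratio down.

The cells above the cutoff give me controls from the mutant slices themselves. Those expected fractions rest on limited evidence, so Friday's figure will include our own counts.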